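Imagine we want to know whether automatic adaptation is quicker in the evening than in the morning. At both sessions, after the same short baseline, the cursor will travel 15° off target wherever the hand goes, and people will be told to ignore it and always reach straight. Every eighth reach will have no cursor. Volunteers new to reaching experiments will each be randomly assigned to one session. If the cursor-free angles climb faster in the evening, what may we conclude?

You may take that at face value. Trials like these become hard to interpret when people switch between aiming and reaching straight, or bring an earlier exposure and its washout into the test. Look at our volunteers. Each adapts once, after identical practice, and never has an aim to drop. There is no earlier learning to linger or be saved. So subtract baseline, compare the early cursor-free angles between the groups, and report a reliable evening advantage as faster implicit adaptation.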